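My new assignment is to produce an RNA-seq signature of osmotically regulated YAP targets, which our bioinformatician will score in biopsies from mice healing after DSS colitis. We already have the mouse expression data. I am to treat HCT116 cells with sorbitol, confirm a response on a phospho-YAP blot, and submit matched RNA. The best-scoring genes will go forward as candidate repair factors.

The customary treatment is at least 0.2 M sorbitol, but that raises YAP phosphorylation, so my signature would describe the wrong response. Healing colon gains roughly 100 mOsm/kg, matching 0.1 M. That dose should lower phosphorylation and induce targets through OXSR1, apparently without NLK. I will use 0.1 M, blot at 20 minutes, and choose the RNA harvest by CTGF and CYR61 induction. Because support is limited and laboratories disagree, I will verify the direction across 0 to 0.4 M before paying for libraries.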